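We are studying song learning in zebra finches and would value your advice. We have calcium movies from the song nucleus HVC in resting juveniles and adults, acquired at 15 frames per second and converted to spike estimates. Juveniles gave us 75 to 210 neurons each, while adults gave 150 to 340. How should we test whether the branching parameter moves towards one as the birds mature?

Each calcium frame pools spikes over tens of milliseconds from one unchanging subset of neurons. With such data, multistep regression can lose its tolerance of subsampling and read m too low, markedly so under about 100 cells. Your better adult yield could therefore pass for maturation.

I would first build a curve of m versus cell number for each bird. Draw many random subsets at a range of sizes, total their spikes per frame, compute the regression slope r_k between totals k frames apart, and fit r_k = b·m^k. Use stationary recordings and one lag range covering several decay times.

Then hide the ages and settle on one number where the curves flatten. Try 125 or above, but trust your curves, since that guide comes from just one model. Leave out birds that fall short and state how many were juveniles. Compare each remaining bird's average over draws, remembering that it is probably a lower bound.

This safeguard is not formally tested, so see whether the age effect persists at other numbers, including one that brings every bird back.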